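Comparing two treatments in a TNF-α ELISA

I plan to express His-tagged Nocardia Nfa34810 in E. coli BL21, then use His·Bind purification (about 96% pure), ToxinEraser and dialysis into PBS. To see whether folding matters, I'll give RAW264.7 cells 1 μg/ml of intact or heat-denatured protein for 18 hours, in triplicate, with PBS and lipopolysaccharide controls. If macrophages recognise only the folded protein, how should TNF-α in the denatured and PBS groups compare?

The TNF-α in each well reflects everything that travels with the protein, starting from an E. coli lysate rich in lipopolysaccharide. Most of that washes through the nickel column, ToxinEraser captures most of the remainder, and dialysis removes imidazole but little endotoxin. Any residue enters both protein groups, and heating cannot be trusted to destroy it.

The question is therefore one of dose. RAW264.7 cells begin responding at roughly tens to hundreds of picograms of lipopolysaccharide per millilitre. At 1 μg/ml protein, that requires roughly 0.1–1 endotoxin units per microgram. Successful removal usually leaves less than this, and dilution into medium is substantial, so a large response is unlikely unless the protein binds endotoxin tightly.

The 4% impurity amounts to about 40 ng/ml and could include heat-stable lipoproteins, which endotoxin removal does not reliably capture. Roughly a nanogram per millilitre could matter. However, the usual nickel-column contaminants are soluble, metal-binding host proteins, while lipoproteins mostly stay with the membranes. A small contribution is possible, but nothing given suggests a dominant one.

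At the heating step, the protein could refold on cooling or precipitate. Substantial refolding would restore activity, but thorough heating more commonly causes irreversible aggregation. Precipitation would not raise the signal, although the whole suspension should be added so that the dose stays matched. Finally, secreted TNF-α accumulates for 18 hours and is measured identically in all groups, including the basal amount that these cells release unstimulated.

If only the folded protein is recognised, the denatured group should be at or close to the PBS baseline, with intact protein and lipopolysaccharide both clearly higher. An endotoxin assay on the final preparation, together with lipopolysaccharide heated in parallel, would confirm that the lost activity belongs to the protein, since heating can also weaken trace endotoxin.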